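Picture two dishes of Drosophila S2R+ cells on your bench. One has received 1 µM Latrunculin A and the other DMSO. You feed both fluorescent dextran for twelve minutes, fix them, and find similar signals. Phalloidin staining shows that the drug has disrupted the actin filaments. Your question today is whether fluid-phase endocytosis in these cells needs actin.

Most people would compare those endpoints and say no, but that ignores dextran leaving. These cells can expel roughly 40% within five minutes. Latrunculin inhibits that exit while cutting entry by more than half, so treated cells catch up.

Pulse for just one minute to expose the defect. Then preload untreated cells, wash, add drug or DMSO, and track the fraction remaining closely for five minutes. Those rough figures rest on limited evidence, so check your own cultures, and always measure efflux before you interpret a null.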